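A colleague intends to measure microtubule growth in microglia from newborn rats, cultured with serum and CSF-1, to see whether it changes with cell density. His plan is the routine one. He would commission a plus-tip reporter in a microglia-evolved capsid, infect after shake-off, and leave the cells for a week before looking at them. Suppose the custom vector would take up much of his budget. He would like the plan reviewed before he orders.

Pilot single-stranded AAV-DJ, with imaging at two days, before commissioning anything. This catalogue capsid delivers enough plus-tip reporter for tracking by then in neonatal mouse microglia maintained with serum and CSF-1. It is therefore unsafe to assume that microglia always need a special capsid and a week, and his schedule would never reveal earlier comets. Results in mouse cultures vary across labs, and he should regard rat cells as untested.

For the pilot, he should plate cells on collagen IV-coated glass and add the vector, encoding CBh-driven plus-tip eGFP, at an MOI of 5 × 10^4. At 48 hours he should take 300 spinning-disk frames at one-second intervals. He should also compare virus-only wells with untreated and LPS-treated (5 µg/mL) wells for fluorescent fraction, survival, and Nos2, Ptgs2 and Il1b expression.

Success means trackable comets in some cells, with the culture healthy and unactivated. The specialized capsid is the fallback for problems that survive a change of dose or lot. My recommendation is to hold the custom order, pilot on the next shake-off, and run the density comparison at two days on a pass.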